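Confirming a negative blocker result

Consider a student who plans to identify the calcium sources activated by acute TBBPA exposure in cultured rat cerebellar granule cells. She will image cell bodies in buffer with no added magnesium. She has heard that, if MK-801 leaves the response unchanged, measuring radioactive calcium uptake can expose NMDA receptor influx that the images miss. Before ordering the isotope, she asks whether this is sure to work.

Yes. Under these conditions, uptake detects the NMDA receptor-dependent influx that somatic imaging misses at 7.5–10 µM TBBPA. Tracer accumulation can roughly double, and the influx persists when store release is blocked. Why the cell body fails to show it remains unsettled, but the assay's success does not depend on the answer.

She should image several concentrations and take each one at which MK-801 has no effect into the uptake assay. Wells containing four million cells are pretreated for five minutes with or without 0.5 µM MK-801. They then receive 1 µCi ⁴⁵CaCl₂ together with TBBPA or vehicle. Ten minutes later, they are washed in ice-cold calcium-free medium containing 2 mM EGTA, dissolved in 0.5 M NaOH, and counted by scintillation.

The essential control is MK-801 alone, which removes about half of basal uptake. Its counts are subtracted from those for TBBPA plus MK-801, while vehicle counts are subtracted from those for TBBPA alone. If the first difference is smaller, she should report NMDA receptor-dependent influx at that concentration.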